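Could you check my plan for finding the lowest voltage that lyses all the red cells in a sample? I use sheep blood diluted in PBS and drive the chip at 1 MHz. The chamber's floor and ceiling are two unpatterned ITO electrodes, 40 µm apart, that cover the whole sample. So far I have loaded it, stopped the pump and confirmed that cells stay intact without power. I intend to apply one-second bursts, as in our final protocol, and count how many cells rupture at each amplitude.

Your stationary test suits this chamber. Stopping the pump causes trouble when electrodes lie side by side on one surface. In saline near 1 MHz, negative dielectrophoresis then moves cells onto the weak-field electrode centres, where they survive voltages that would lyse them in flow. Your electrodes are continuous facing plates, so the field is essentially uniform and offers no such shelter. Go ahead as planned.

1. Load fresh suspension and count intact cells in several fields of view.
2. Apply one burst, measuring the voltage at the chip.
3. Wait a fixed time, recount the same fields and compare with an unpowered loading.
4. Repeat at other amplitudes, cooling the chamber and replacing the cells each time so that damage does not accumulate.
5. Take the lowest setting that leaves no intact cells in repeated loadings.

Monitor temperature, because PBS heats quickly, and reject runs approaching 50 °C, where heat itself damages red cells. Report the voltage together with the plate spacing, buffer, frequency and burst length.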